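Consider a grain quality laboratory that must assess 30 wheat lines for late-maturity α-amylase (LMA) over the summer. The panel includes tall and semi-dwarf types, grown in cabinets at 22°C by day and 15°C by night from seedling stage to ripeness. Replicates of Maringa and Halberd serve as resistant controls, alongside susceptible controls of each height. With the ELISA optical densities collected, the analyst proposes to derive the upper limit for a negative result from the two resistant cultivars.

The cabinets ran one cool program throughout, so these plants experienced neither warm growth nor a shock, whatever the season outside. Maringa and Halberd are therefore suitable negatives, and the proposal is sound.

Caution is needed when summer-grown plants are abruptly chilled during grain filling. Tall cultivars with 7B (LMA-1) resistance may then express LMA and inflate the limit, which should instead come from lines such as Hartog and Janz, verified as low in that run. Laboratories do not all find this, and those using a shock should test for it with paired shocked and unshocked controls.

Here the ordinary calculation applies. The analyst first confirms that the resistant controls are low and the susceptible controls plainly higher. She then takes logarithms of the Maringa and Halberd replicate readings and adds three standard deviations to their mean. Lines whose average log reading exceeds this value are scored positive, and borderline lines are tested again. As with any conventional limit, its performance should be checked against locally known material.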